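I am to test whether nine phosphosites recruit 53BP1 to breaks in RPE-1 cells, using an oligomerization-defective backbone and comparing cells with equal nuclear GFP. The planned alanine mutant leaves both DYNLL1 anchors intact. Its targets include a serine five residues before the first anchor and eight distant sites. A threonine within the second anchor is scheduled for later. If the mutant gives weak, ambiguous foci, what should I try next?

Poor expression is the obvious worry, but matching nuclear GFP covers that. I am more interested in the target right beside a binding motif. When two functions share a stretch of protein, a change aimed at one can hurt both, and the intended one gets all the credit. The regulator YAP is like this: a mutation meant to detach its partner TEAD also loosens another partner, SRF, making TEAD look necessary when it isn't.

My bystander is DYNLL1, on which this backbone relies for foci. Adding the threonine next could erase them and persuade me that phosphorylation is essential.

DYNLL1 holds about eight residues, and replacing that upstream serine weakens binding despite an intact anchor, probably directly. The threonine change adds to the loss. So I would restore the serine, protecting each anchor, at least five residues upstream and a little downstream. Then I would build serine-only, threonine-only and double mutants, and compare binding and foci with the parent and an anchor-disabled control.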